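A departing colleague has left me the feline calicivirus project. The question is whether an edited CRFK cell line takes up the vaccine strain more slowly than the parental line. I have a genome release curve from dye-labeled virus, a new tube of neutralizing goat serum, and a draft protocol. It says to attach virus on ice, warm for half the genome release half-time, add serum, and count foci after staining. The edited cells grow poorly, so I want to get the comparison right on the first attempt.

The draft takes its timing from a dye assay but stops infection with serum, and nobody has timed that serum. The reasoning must have been that uptake precedes uncoating. Physically it does, but measured escape from antibody need not follow that order. For human astrovirus 1, half-escape from polyclonal serum can take nearly three times as long as genome release. If that happens here, both lines will give almost no foci and I will have wasted the edited cells.

I can't just triple the number. The evidence is too narrow for a correction factor, and some viruses, such as metapneumovirus, largely escape in about ten minutes. I need my own curve, and parental cells are plentiful.

First, I'll settle the serum dilution, contact time and temperature, and recalibrate if I ever alter them.

Second, I'll treat cold-bound virus with serum before warming. I want essentially no foci. Many survivors would send me back to check neutralizing strength and how cold the plates stayed.

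Third, I'll warm parental cells for 5, 10, 20, 30, 60, 120, 180 and 240 minutes, with serum and serum-free wells at every point. If counts are still increasing at the end, I'll go longer. If five minutes is already beyond halfway, I'll repeat with shorter times.

Fourth, I'll divide serum counts by serum-free counts and interpolate where the ratio crosses 0.5. That time replaces the one in the draft.

Fifth, I'll run both lines at that time with identical serum treatment, each against its own serum-free wells. A smaller ratio in the edited line would point to slower entry.

Finally, as cells allow, I'll collect curves for both lines with serum and with dye, and compare the fold delays. I won't subtract half-times across assays or call my number an internalization time, which would require inactivating surface virus without antibody.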